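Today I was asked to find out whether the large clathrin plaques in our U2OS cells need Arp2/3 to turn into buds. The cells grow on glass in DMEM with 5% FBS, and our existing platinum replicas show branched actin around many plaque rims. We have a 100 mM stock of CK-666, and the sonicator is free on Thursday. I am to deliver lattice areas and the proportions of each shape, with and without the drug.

Five percent sounds modest, but even 2% serum lets plenty of branched actin survive this inhibitor. Dosing our usual medium would make Arp2/3 look less important than it is. The job therefore starts Wednesday, with about 18 hours in DMEM containing 0.1% FBS.

On Thursday I'll add 4 µL of stock to 2 mL of L-15 with 0.1% FBS, giving 200 µM, and incubate for 4 hours at 37°C with no added CO₂. Those durations aren't proven minimums. Since starved cells already have somewhat more and bigger plaques, I'll judge the drug against a matching starved group given 0.2% DMSO. Another group in 10% FBS will show the fed state.

Harvesting must be fast, as half a minute in warm serum-containing medium without drug restores branches. I'll have ice-cold buffer waiting (100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mM EGTA, 2 µM phalloidin), transfer each coverslip, unroof with a one-second pulse and immediately fix in 2% glutaraldehyde.

How will I know it worked? Losing lamellipodia doesn't prove anything about plaques. I need the proportion of lattices in contact with branched networks, scored in the replicas of all three groups. I want networks in both controls and few after treatment, although unbranched filaments will remain. If many survive, I can't trust a negative answer.

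Only then will I sort lattices into flat, domed and spherical classes and trace their areas. I expect flat ones to gain in size and number at the expense of curved ones, and I'll check their size by fluorescence in whole cells. Spare drug and DMSO coverslips will both be washed into warm L-15 with 10% FBS and unroofed at 30-second intervals. Shapes may nearly recover by two minutes.

Actin-like rods could signal stress. Should cells detach, my fallback is 100 µM for 4 hours in 0.1% FBS without the overnight step. Should they need serum throughout, I'll report partial inhibition. Either way, I'm describing only the surface facing the glass.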